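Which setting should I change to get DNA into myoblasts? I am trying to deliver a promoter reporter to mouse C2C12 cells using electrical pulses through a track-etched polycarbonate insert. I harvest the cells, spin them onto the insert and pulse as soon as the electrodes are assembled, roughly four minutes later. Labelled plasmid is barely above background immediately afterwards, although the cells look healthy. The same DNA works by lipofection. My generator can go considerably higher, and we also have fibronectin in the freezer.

I would change what the cells land on. Your immediate reading points to a failure of entry, and a likely cause is that centrifuged cells have not adhered tightly around the pores. More voltage will not make them adhere.

Do not count on the fibronectin either. It works when cells grow on a membrane for hours, but on limited evidence it does not rescue INS-1 cells pulsed within minutes. Those cells also do badly on bare or PVP-coated polycarbonate and dramatically better on alumina. The sealing explanation is unproven and myoblasts may differ, so check it like this.

First, ask a cleanroom to add about 12 nm of alumina by atomic layer deposition at 90 °C. The pores will lose 24 nm in diameter. Start from 200 nm pores and about 0.6% porosity, since 300 nm pores are harsher and sparser pores miss more cells. Porosity fraction × (cell diameter / pore diameter)² gives about 29 pores under a 14 µm cell.

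Next, prepare alumina, bare and fibronectin inserts, with alumina as your positive control. Load about 2,700 cells/mm², spin at 200g for one minute, and hold all of them to your four-minute delay.

Pulse over 0.2 mg/ml labelled plasmid in water, using a 0.5 mm electrode gap. Try two 40-second trains at 28 V, with 200 µs pulses at 40 Hz. Keep untreated and pulse-only controls.

Read uptake at once. Where it is low, see whether cells on a spare insert clump or spread individually within five hours. Alumina nanostraws, with the floor between them also coated, can raise immediate delivery further.

Finally, replate a counted number and record reporter expression and total cells at 48 hours. A viability dye cannot report cells lost in the washes. Losses beyond the pulse-only control suggest plasmid toxicity, so try a lower dose, though fewer cells may then express.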